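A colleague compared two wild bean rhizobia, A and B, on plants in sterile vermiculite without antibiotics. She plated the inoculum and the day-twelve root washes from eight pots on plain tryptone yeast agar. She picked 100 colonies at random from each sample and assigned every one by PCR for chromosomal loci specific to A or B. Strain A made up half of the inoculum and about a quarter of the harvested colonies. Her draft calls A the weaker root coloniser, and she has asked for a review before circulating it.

Keep this interpretation and calculate the ordinary competitive index from the counts as they stand.

A decline like this can mislead when a strain is recognised by a plasmid marker. Some wild rhizobia readily lose plasmids without selection, even vectors stabilised by RK2 par genes. Their plasmid-free cells disappear from selective plates and may be credited to the rival. Such experiments need a retention measurement for each strain and independent identification of sensitive colonies.

Her colonies grew without selection and were identified by their own chromosomes. A cell of A is scored as A regardless of any vector, so a retention assay or correction would add nothing. She can finish in the usual way.

1. Divide the number of A colonies by the number typed in each pot to obtain the final share, p. Do the same for the inoculum to obtain p₀.
2. Calculate [p/(1−p)]/[p₀/(1−p₀)] for each pot. A move from one half to one quarter gives (0.25/0.75)/(0.50/0.50), which is one third.
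3. Take the logarithm of each index, so that equal advantages and disadvantages lie equally far from zero.
4. Calculate the mean and its 95% confidence interval, treating the eight pots as replicates. Colonies from one pot are subsamples. Include the sampling error of the inoculum share, which is common to all pots.
5. Transform the mean and limits back to the original scale, and show the individual pots alongside them.

If the interval lies below one, she can report that A colonises bean roots less competitively than B under these conditions, by roughly threefold. The claim should remain about root colonisation, since success in forming nodules can differ.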